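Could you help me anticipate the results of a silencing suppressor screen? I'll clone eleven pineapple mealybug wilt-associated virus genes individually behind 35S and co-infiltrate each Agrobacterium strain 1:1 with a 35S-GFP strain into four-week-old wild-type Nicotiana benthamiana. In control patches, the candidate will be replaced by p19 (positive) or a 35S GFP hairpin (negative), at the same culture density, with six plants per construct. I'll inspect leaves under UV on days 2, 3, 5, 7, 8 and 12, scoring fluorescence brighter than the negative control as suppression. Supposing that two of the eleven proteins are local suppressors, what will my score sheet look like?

You would expect two candidates and p19 to stay bright while the other nine fade like the negative control. Brightness is an indirect measure of RNA protection, but the much larger problem here is your baseline. A GFP hairpin actively triggers silencing, so those patches will be dim or dark from the start. The candidate patches contain no hairpin, so even with an inert protein, GFP will glow at days 2 to 3 and fade only gradually over roughly days 5 to 8.

Your sheet will therefore probably show all eleven as suppressors at the early readings, along with p19, unless one damages the tissue. The nine inactive ones should approach the control by days 8 to 12, while the real two stay bright longer, although a weak suppressor could be lost among them.

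As designed, a positive score won't identify suppression. Use GFP plus empty vector or 35S-GUS as the negative control, on the same leaf at the same density, score persistence around days 5 to 8, and confirm hits by measuring GFP mRNA.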